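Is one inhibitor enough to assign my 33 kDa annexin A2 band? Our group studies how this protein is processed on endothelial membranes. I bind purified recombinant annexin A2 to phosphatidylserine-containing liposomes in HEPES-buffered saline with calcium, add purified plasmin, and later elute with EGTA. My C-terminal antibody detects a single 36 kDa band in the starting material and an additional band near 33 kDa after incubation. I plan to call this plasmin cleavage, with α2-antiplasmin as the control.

Yes, your plan is sound. That band becomes ambiguous when annexin A2 comes from cells cultured in serum. There, a chymotrypsin-like activity, probably from the serum, can make a fragment nearly the same size as plasmin's, and preserving the protein can take chymostatin together with α2-antiplasmin.

Your reaction consists of purified components in buffer. It contains neither serum nor cells to supply that second activity, and your starting protein is intact. Plasmin is the protease you added, so the ordinary interpretation applies and you have no reason to include chymostatin.

1. Divide one batch of loaded liposomes into three portions, keeping a little starting material for the gel.
2. Add buffer to the first portion and plasmin to the second. To the third, add the same amount of plasmin preincubated with a molar excess of α2-antiplasmin. The inhibitor binds one to one, so base the dose on your enzyme concentration.
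3. Incubate all three at the same temperature and withdraw equal samples at several times.
4. Stop each sample with excess α2-antiplasmin and put it on ice, so that digestion does not continue during handling.
5. Pellet the liposomes and keep the supernatant. Resuspend them in calcium-free buffer with 10 mM EGTA, spin again and collect the eluate.
6. Heat the eluates and saved supernatants in reducing SDS sample buffer. Run them beside the starting material on a gel that separates 30–36 kDa well, and probe with your C-terminal antibody.
7. Quantify both bands from unsaturated exposures and plot the cleaved fraction against time.

If the fragment accumulates with active plasmin and stays absent from the buffer and inhibited controls, report it as a plasmin product. The blot gives only an approximate size, so naming the exact bond would require N-terminal sequencing or mass spectrometry.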